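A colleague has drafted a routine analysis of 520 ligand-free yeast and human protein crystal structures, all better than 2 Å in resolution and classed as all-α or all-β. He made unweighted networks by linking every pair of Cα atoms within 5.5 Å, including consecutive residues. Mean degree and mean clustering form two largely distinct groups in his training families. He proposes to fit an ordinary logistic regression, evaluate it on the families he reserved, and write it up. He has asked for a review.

The plan is sound. These two averages run into trouble when Cα networks use the customary 7–8.5 Å reach, at which both helices and sheets are rich in triangles and the classes merge. They also fail near 5.0 Å, where little beyond the chain is connected. His networks were built at 5.5 Å, inside the interval where helices close triangles and sheets form few. The cause of that trouble is absent, and his plot can be read at face value. He has no need to rebuild the networks or switch to chemically defined links.

He should finish as proposed.

1. Keep the existing features and state their definitions. Mean degree is k = 2E/N for E links among N residues. Mean clustering C averages 2t/[d(d−1)], with d being a residue's neighbour count and t the number of links among those neighbours. He should say how residues with fewer than two neighbours were handled.
2. Preserve the family split, so that close relatives cannot appear on both sides and flatter the result.
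3. Fit the model log[p/(1−p)] = b₀ + b₁k + b₂C to the training set, where p is the probability of being all-α. Fix the decision threshold, ordinarily 0.5, before opening the reserved set.
4. Apply the model once to the reserved families. Give the fraction correct for each class, with counts and confidence intervals, because a pooled figure can mask a weaker class. His several hundred proteins are a reasonable basis for this.
5. Describe the result as applying to 5.5 Å networks of well-resolved, ligand-free structures from these two classes. It makes no claim about other distances or about α+β and α/β proteins.

A modest number of misclassified proteins would be normal and would not call for a redesign. I recommend that he run the evaluation and write it up.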